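Can a labelled protein look healthy and still misbehave? Fission yeast with fluorescently tagged spindle motors can grow and make spores normally, yet build faulty spindles in the first meiotic division. Those spindles often finish the job, so spore counts conceal the damage. In general, an attachment can alter molecular interactions without disturbing a coarse readout.

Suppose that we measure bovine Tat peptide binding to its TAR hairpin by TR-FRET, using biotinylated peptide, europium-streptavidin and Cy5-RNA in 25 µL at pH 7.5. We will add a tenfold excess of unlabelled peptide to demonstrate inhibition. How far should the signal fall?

Here too, one decorated molecule is trusted to act like the original, although its extra bulk may change what it touches.

| Yeast | Binding assay |
|---|---|
| Motor | Peptide |
| Fluorescent tag | Biotin-streptavidin |
| Normal spore count | Strong signal |
| Hidden loss of function | Possible gain of nonspecific association |

The fall could be much smaller than simple competition predicts, making a good competitor look poor. With HIV-1 Tat-TAR, streptavidin on either partner gives bright, largely nonspecific signal, possibly by clustering. FLAG detection with a short hairpin is dimmer, but tenfold competitor removes about two-thirds of its signal. The bovine pair needs its own check.

Judge tags and RNA length by signal loss. Labelled binding-site mutants should read near background, and unlabelled partners should compete only when their sites are intact. Otherwise, try N-terminally FLAG-tagged peptide and short Cy5-RNA at 50 nM each, with 2.5 nM europium anti-FLAG, and repeat both tests.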